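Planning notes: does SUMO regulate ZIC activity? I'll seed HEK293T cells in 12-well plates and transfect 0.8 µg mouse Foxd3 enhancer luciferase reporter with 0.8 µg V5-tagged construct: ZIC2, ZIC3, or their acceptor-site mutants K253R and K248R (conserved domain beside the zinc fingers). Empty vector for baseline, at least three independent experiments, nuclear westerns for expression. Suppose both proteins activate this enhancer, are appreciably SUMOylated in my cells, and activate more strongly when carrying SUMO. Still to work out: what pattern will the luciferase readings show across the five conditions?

Let's draw five bars, with empty vector set to one. Both wild-type proteins activate the enhancer, and an appreciable share of each carries SUMO, which makes it more active. Changing the acceptor lysine to arginine removes that boost while keeping the positive charge and the zinc fingers, so the mutants should still bind DNA and activate.

Could the substitution do something besides removing SUMO? Lysines can also carry ubiquitin, so a mutant might accumulate and offset its weaker activity. It would have to accumulate enough to cancel the whole SUMO benefit, and we have no particular reason to expect that from losing one lysine among many. The nuclear westerns will show any large difference in abundance, including poorer nuclear accumulation. A folding defect is also unlikely with such a conservative change outside the fingers.

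Could 0.8 µg of expression plasmid saturate the reporter and hide the difference? It might compress the gap, but erasing it would require even unmodified ZIC to drive maximal output, which sits poorly with our premise that SUMO increases activation in these cells. We would titrate down if the bars came out level.

So we expect empty vector to be lowest, wild-type ZIC2 and ZIC3 to be high, and ZIC2 K253R and ZIC3 K248R each to fall below its own wild type while probably staying above baseline. The size of each drop depends on SUMO occupancy and the strength of the boost, and nothing here ranks ZIC2 against ZIC3.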